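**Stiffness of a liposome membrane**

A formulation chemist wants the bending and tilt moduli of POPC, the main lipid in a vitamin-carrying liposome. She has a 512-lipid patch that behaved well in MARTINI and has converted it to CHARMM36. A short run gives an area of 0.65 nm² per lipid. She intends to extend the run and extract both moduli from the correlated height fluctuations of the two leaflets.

The patch should be enlarged first. Leaflets undulate together only below a decoupling wavevector, qd, which changes with the force field. For DPPC it is about 1.1 nm⁻¹ in MARTINI and 0.82 nm⁻¹ in CHARMM36. Because the required lipid count scales as 1/qd², that difference nearly doubles the system.

For N lipids of area a, calculate L = √(Na/2) and list q = (2π/L)√(i² + j²) for integers i and j. At least four distinct nonzero magnitudes must lie below 0.9qd. If we provisionally borrow 0.82 nm⁻¹, her patch offers only two, at 0.49 and 0.69 nm⁻¹. Extending the run adds none. About 1,800 lipids is a sensible start, and approaching 5% precision will probably take sampling on the microsecond scale.

From the Fourier amplitudes of the two phosphorus surfaces, form C(q) = Re⟨h₊h₋*⟩ and fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The bending modulus κ, tilt modulus κθ and qd must all vary. The DPPC value may not hold for POPC, so she should recount with her fitted qd and enlarge again if necessary.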